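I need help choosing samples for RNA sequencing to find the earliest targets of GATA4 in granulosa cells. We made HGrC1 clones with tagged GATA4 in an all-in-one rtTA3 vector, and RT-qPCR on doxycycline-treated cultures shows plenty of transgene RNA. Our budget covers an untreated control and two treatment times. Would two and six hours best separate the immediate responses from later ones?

Hold the sequencing order, because your control probably overexpresses GATA4 already. HGrC1 retains the Tet-Off activator tTA from its immortalization, and tTA turns on your promoter without doxycycline. Adding drug should mostly swap activators, so neither time point would capture an onset. Confirm this by measuring untreated cultures too. With ΔCt defined as transgene Ct minus reference Ct, induction equals 2^(untreated ΔCt − treated ΔCt). If transcript is abundant and the ratio is near one, switch to cumate control or a tTA-free host before searching for early targets.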